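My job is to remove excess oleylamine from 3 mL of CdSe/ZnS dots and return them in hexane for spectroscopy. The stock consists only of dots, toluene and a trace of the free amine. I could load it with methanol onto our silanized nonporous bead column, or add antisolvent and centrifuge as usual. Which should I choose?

Either route mixes the dots' carrier with a polar liquid, so I should ask whether that carrier needs to survive. Capture by wetting requires a separate liquid phase. With octadecene crude, methanol preserves an oil film that holds dots on beads, whereas ethanol dissolves oil and leaves poorly retained clumps.

This stock has no such oil to preserve. Toluene mixes completely with methanol, and a trace of amine won't make a second phase, so the column would have no film to work with. A centrifuge needs only agglomerates heavy enough to settle.

I'll take the ordinary route: add antisolvent until cloudy, spin, decant, and redisperse the pellet in hexane.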